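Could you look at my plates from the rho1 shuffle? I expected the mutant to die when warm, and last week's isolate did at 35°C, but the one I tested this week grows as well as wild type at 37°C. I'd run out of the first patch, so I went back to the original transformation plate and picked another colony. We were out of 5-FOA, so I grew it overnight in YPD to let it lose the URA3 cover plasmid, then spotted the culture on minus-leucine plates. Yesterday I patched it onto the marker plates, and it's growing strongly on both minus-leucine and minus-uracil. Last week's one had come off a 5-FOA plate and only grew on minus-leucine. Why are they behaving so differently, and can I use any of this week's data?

This week's isolate almost certainly still carries the URA3 cover plasmid, so wild-type RHO1 is masking the mutant. Growth on minus-uracil is the giveaway. One night in YPD lets only a minority of cells lose the plasmid, and minus-leucine doesn't select against the rest. Last week's isolate had been through 5-FOA, so it showed the real phenotype.

You can't use this week's data to describe the mutant. At most, they suggest that the allele is recessive.

The easiest fix is to borrow or order 5-FOA and streak on plates containing 1 g/L, with uracil, at 25°C. Meanwhile, try recovering last week's isolate from its 5-FOA plate or a permissive spot plate, if you kept either.

Without 5-FOA, grow for two or three days at 25°C in minus-leucine medium containing uracil, diluting daily. Plate about 200 cells per plate on the same medium, then replica plate to minus-uracil and pick colonies that fail to grow. Screen several plates, since cells that keep RHO1 may outgrow the mutant.

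Confirm that two or three independent isolates are Leu+ and Ura-, freeze them, and spot at 25, 35 and 37°C beside a shuffled wild-type control. If a Ura- isolate still grows when warm, sequence its plasmid to check that the mutation is there.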